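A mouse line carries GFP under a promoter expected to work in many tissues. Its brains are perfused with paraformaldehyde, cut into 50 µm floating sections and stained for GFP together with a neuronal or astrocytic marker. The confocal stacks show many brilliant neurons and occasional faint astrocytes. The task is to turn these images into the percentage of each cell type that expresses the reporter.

Heat some sections to unmask GFP before blocking, and compare them with unheated neighbors before calling astrocytes negative. This follows from how a cell gets counted.

Its signal is roughly the amount of GFP present multiplied by the share that antibody can bind. It scores positive only if that product clears a threshold. Aldehyde fixation probably reduces the accessible share. A large, GFP-rich neuron can lose much of its signal and still pass, while a dimmer astrocyte with thin processes drops out. Broad expression then looks neuronal. Bright neurons, blank negative controls and good penetration are all compatible with this loss.

To separate amount from accessibility, hold the first constant and change the second:

1. Split adjacent sections from each mouse into two sets, with transgene-negative tissue in both.
2. Wash, then heat one set in 0.1 M Tris, pH 8.0, with 50 mM glycine at 80°C for 15 minutes. Cool and rinse in 0.1 M phosphate buffer.
3. Block both in phosphate buffer with 0.4% Triton X-100 and 10% horse serum for 12 hours at 4°C.
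4. Incubate in that solution for 12 hours at 4°C with rabbit anti-GFP and anti-NeuN or anti-GFAP from another host, starting at 1:1,000. Add S100β or SOX9 in cortex, where GFAP misses many astrocytes.
5. Wash, apply fluorescent secondaries at 1:1,000 overnight at 4°C, wash and mount.
6. Image with identical settings sensitive to dim cells. Threshold each set against its own negative tissue.
7. For each region and cell type, divide double-positive cells by all marker-positive cells.

If heating raises the fraction while negatives stay blank and morphology and markers survive, heat throughout. Otherwise, omit it. The evidence is limited and qualitative, and the mechanism is untested, so let your paired counts decide.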